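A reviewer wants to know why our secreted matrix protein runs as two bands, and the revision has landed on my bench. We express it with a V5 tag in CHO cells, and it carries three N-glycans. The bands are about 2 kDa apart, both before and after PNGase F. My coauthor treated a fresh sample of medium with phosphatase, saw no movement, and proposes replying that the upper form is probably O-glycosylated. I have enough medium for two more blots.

What I lack is a sample that has seen both enzymes. With the N-glycans attached, a phosphate-dependent shift could be masked, or the phosphate could be out of reach. Even proving that our phosphatase was active would leave that open. How often this happens is unknown, but checking is cheap.

For the first blot, I will denature the medium, quench the SDS with NP-40, and make four matched reactions: mock, each enzyme singly, and PNGase F followed by phosphatase and cofactors. Protease inhibitors go in, and phosphatase inhibitors stay out. I will put the double digest beside PNGase F alone and compare the spacing.

Should the pair fuse while keeping its total intensity, I will tell the reviewer that phosphorylation is the likely cause. The second blot can check that inhibiting the phosphatase prevents fusion. Should the pair outlast complete digestion, O-glycosylation gains ground, alongside cleavage and alternative initiation, though resistant phosphate would still be possible. Until then, our reply cannot rule phosphorylation out.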